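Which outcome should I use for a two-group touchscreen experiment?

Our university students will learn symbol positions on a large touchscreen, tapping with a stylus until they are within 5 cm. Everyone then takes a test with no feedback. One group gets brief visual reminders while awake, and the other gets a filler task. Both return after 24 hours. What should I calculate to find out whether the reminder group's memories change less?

Measure how far each next-day tap lies from the same student's first-test tap for that symbol. This distance, called drift, is √(Δx² + Δy²), using the coordinate differences between the two taps. Name it as your primary outcome before comparing groups.

After approximate training and an uncorrected test, students go back to their own slightly wrong spots. Expect about three quarters of delayed responses to be closer to those spots than to the targets. Scoring from the target can therefore hide stabilization, even if you subtract the initial error. A tap that moves from 2 cm left of the target to 2 cm above it has travelled nearly 3 cm, yet its error is unchanged. That geometry is the same with a stylus or a mouse, and with one group or two.

Discard wild first-test guesses and match the groups on first-test error. Average drift within each student, then compare the groups. Put distance from the true positions in the same table, so that readers can judge both stability and correctness.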